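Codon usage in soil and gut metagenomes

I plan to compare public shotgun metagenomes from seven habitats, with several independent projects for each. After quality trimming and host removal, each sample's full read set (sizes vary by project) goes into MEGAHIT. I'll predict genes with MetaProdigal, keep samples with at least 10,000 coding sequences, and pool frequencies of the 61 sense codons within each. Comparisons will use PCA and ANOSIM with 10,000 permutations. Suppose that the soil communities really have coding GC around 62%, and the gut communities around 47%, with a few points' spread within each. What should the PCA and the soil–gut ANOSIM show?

The main thing I would weigh against your 15-point GC gap is unequal depth. Shallow samples assemble mostly abundant organisms, while deep ones add rarer genomes, and because you pool genes without weighting by coverage, the codon profile can shift. Counting noise is negligible: 10,000 genes at roughly 200 codons each gives two million codons, so a codon at 1.6% has a sampling error of about 0.01 percentage points. Even severalfold inflation from codons clustering within genes leaves that tiny.

The change in which organisms assemble matters more, especially in soil, where much of the diversity never reaches sufficient coverage. As a rough illustration, if extra depth supplied half the genes from organisms differing by five GC points, the pooled value would move 2.5 points. Erasing your gap would take about six times that, consistently directed towards the other habitat. Depth could therefore widen the clusters or offset projects, but it is very unlikely to merge them. Meanwhile, the real difference is concentrated at third codon positions, where it should be roughly 30 points, moving many codons together.

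You should see soil and gut clearly separated along a dominant first component that closely tracks GC, with G- and C-ending codons loading towards soil and A- and T-ending codons towards gut. Most between-habitat distances should exceed within-habitat ones, giving a high ANOSIM R, roughly 0.8–1, and P at or near the permutation floor of 0.0001, given reasonable sample numbers. That would be a real codon usage difference, largely reflecting base composition, without by itself demonstrating translational selection.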